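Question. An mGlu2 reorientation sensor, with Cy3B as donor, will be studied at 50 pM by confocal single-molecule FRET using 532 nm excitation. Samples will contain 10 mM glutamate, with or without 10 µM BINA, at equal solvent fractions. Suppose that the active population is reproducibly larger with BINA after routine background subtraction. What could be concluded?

Model answer. A solvent effect is the obvious objection, but both samples contain the same amount. More interesting is the huge excess of an additive over the molecule being watched. If it absorbs or emits in the measured band, its contribution gets assigned to the target, much as the fading colour of a wood-derived medium gets mistaken for poor bacterial growth.

That requires optical activity at the wavelengths in use. BINA adds background at 488 nm, obscuring bursts, which is why AF488 measurements call for 1 µM. Here, however, Cy3B is excited at 532 nm, where 10 µM is known to work. The dose and analysis stand, and we can conclude that BINA increases reorientation beyond that produced by glutamate alone.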